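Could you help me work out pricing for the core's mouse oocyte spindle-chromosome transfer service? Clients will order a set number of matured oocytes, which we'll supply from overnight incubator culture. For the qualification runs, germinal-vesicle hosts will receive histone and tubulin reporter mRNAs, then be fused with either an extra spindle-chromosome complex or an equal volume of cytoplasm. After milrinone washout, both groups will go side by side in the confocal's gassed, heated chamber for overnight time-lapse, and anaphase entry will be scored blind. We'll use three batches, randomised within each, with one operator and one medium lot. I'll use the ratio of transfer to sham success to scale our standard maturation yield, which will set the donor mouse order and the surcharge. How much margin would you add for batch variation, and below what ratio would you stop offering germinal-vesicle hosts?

The margin matters less than whether your ratio applies to the oocytes you will sell. Randomisation and blind scoring deal with allocation and observer bias, and the cytoplasm sham matches the added volume. One operator and one medium lot will understate future variation, but should not distort the comparison.

The main risk is that qualification uses injected, repeatedly illuminated oocytes, while clients receive incubator cultures. Sharing a chamber cancels that stress only if both groups respond proportionally. Transfer oocytes have extra labelled chromatin and spindle material, and more kinetochores that must attach before the checkpoint releases. Light exposure or reporter expression that shams tolerate could therefore delay or arrest them, and an overnight cutoff would score any long delay as failure. I cannot tell how large this effect would be, but it could lead you to overorder mice, overcharge or abandon a workable service, with all three batches agreeing.

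There may also be an error in the other direction. If your standard yield comes from unmanipulated oocytes, multiplying by transfer over sham omits the lysis and failed fusion that both groups suffer. You cannot count on the two errors cancelling.

I would add transfer and sham groups to each of the three batches, without reporters and cultured in the production incubator, then score polar body extrusion and acceptable morphology at delivery time. Base the mouse order and surcharge on deliverable transfer oocytes per starting host in those groups. As a provisional margin, start 25% more hosts than the pooled yield requires, or enough to cover the worst batch if that is more, since three batches estimate variation poorly. I would stop routinely offering germinal-vesicle hosts below an incubator ratio of about 0.5, where mouse use and labour per delivered oocyte are double the sham's. That cutoff is a commercial judgement, and a low confocal ratio alone should not trigger it.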